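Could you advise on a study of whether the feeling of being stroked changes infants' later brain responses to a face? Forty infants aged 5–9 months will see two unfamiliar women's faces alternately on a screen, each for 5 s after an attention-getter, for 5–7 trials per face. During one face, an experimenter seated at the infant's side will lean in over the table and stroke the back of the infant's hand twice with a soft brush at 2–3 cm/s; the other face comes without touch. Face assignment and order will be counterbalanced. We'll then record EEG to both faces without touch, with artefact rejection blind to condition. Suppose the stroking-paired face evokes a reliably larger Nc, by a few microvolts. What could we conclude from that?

Follow what reaches the infant during each pairing. One face arrives alone. The other arrives with a sensation on the hand, but also with an adult leaning into view and a moving brush. All of these can become associated with that face. Counterbalancing removes face identity and order, and testing without touch removes immediate tactile responses, but neither separates feeling the stroke from seeing someone approach. A nearby moving person is highly salient at this age, so that contribution could plausibly be as large as the tactile one.

Then follow the gaze. Each face gets only 25–35 seconds of exposure, and the attention-getter secures only the start of each trial. Two slow strokes occupy much of the five seconds, and infants are likely to look at the hand or experimenter. Losing one or two seconds per trial removes 20–40% of the viewing. Since Nc is sensitive to attention and familiarity, a less thoroughly seen face could evoke a larger response simply by being more novel. Blind artefact rejection cannot repair that earlier imbalance.

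You could conclude that the whole stroking episode changed later processing of the face, but not that the feeling of being stroked did so. To test that, hide the experimenter and brush, for example by stroking behind a screen, and make identical movements without contact for the other face. Record gaze and match accumulated looking time. If the Nc difference survives, you can attribute it to touch, while a claim about stroking specifically would also need a tapping control.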